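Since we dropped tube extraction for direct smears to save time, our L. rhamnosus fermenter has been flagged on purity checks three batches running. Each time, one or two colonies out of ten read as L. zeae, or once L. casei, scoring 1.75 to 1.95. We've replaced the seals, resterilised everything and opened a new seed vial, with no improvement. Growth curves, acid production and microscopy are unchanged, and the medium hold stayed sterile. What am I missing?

Your fermenter is probably clean, and the flagged colonies are most likely your own L. rhamnosus. On direct smears with a stock Biotyper library, particularly 3.1.66, it can read as low-scoring L. zeae or occasionally L. casei, despite having many entries of its own. The likely reason is that the three have very similar spectra, and their tough walls give weaker smear spectra. Scores of 1.75 to 1.95 support only the genus.

Subculture the flagged colonies and run each by smear and full ethanol and formic acid extraction, alongside your seed strain. If extraction gives L. rhamnosus at 2.0 or above, you have your explanation. Test anything still reading as another species with L. rhamnosus primers that exclude L. zeae and L. casei. Negatives need other species-specific PCRs or pheS sequencing, since 16S separates those two poorly.

To keep most of the time saving, overlay thin smears with 1 µL of 70% formic acid and dry before adding matrix. Extract anything below 2.0, or reading as L. casei, before flagging a batch.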